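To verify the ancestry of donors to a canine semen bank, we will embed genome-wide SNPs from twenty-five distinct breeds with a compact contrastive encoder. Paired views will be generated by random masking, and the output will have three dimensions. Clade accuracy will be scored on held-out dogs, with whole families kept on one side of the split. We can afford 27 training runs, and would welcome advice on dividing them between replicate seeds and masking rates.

Reviewers will ask about relatives leaking into the test set, but your split by family answers them. My concern is that all 27 runs vary the dose of a single kind of corruption, one that is visible to the model and spares whatever it doesn't erase. Such corruption probably lets a learner identify each example from its intact remnants, and in a long record even a small remnant may suffice.

Here the remnants are each donor's unmasked calls. Your seeds could agree and your accuracy level off across rates, persuading you that you had reached the best attainable result. Yet for breeds like these, that plateau lies at roughly four times the error available from changing alleles. The evidence comes from one architecture, so the size is worth measuring yourselves.

Please make allele flipping the primary augmentation, with masking secondary. Flip first, taking 0 or 2 to 1 and taking 1 to 0 or 2 with even odds, and then mask. Draw both rates separately for each view, uniformly up to their maxima. Spend the runs on flipping maxima of 0, 0.5 and 0.99, crossed with the same three for masking, at three seeds each. Keep 0.99 for both unless another setting wins by clearly more than a point.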